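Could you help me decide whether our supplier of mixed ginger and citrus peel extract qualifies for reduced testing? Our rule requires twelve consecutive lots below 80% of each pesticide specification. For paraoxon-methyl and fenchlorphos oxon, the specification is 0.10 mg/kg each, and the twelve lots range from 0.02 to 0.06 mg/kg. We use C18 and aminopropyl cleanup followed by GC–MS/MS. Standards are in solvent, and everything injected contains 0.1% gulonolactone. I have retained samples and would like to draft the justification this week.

Each value in your history was calculated as though the pesticide responded equally in extract and solvent. Oxons are often assumed to read high because matrix shields active sites, but these two can read about half their true level under conditions like yours. Gulonolactone together with matrix may cause the loss, although the mechanism is unproven. Good precision and ion ratios will not reveal it.

Provisionally doubled, a reading of 0.04 reaches your qualification threshold, and 0.06 exceeds the specification. Settle this before drafting anything.

1. Continue full testing and hold lots reading above roughly 0.05 mg/kg. Treat both oxons as not quantifiable for now. Doubling rests on limited evidence and is only a warning estimate for these two compounds.
2. Check the cleanup in your matrix. C18 followed by aminopropyl eluted with ethyl acetate is a sensible start. PSA can give poor recovery of these oxons, and bare silica can retain polar metabolites.
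3. Make solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C) equivalent to, say, 0.02, 0.08 and 0.20 mg/kg. Run triplicates with and without gulonolactone, subtracting unspiked responses.
4. Calculate the matrix effect as B/A − 1, preparation recovery as C/B and apparent recovery as R = C/A. If B/A is low, change the calibration or protectant. If C/B is low, change the preparation.
5. Require R of 70–120% and RSD of at most 20% under the final conditions. Any protectant change means revalidating every analyte, since compounds such as profenofos and deltamethrin can benefit from it.
6. For failures, try a protectant-free injection, matrix-matched calibration or standard addition. Verify the remedy with an independent spike at 0.10 mg/kg.
7. Reanalyse the twelve retained samples, because dividing old readings by R gives only estimates.

The supplier qualifies on these oxons only if all the new results fall below 0.08 mg/kg.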